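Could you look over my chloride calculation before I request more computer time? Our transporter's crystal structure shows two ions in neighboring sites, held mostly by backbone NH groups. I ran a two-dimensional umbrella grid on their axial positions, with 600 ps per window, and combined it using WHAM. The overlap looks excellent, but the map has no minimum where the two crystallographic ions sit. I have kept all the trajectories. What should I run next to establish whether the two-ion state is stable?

Spend the time on separating side-chain conformations. When a residue's backbone binds chloride, its rotamer can control the map even though the side chain points away. F357 in CLC-ec1 behaves this way. Rare flips will not equilibrate in 600 ps and can shift a state by several kcal/mol, whatever the position overlap.

1. Find the torsion in your existing trajectories. Plot side-chain dihedrals by window for all residues lining the sites, including those that supply only an NH. Look for infrequent jumps or changes with occupancy. The evidence for this effect is narrow and mostly computational, so let your own plots choose the residue.

2. Rerun the grid once per rotamer. This is the most important step. Apply an identical dihedral restraint to all windows of a grid, only as strong as needed to stop flips. Bias each ion separately, with 0.5 Å spacing and 20 kcal/mol/Å², and give each grid its own WHAM run.

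3. Hold the occupancy fixed and scan the torsion. Cover the empty protein, each single-ion state and the two-ion state. Begin with 10° spacing and 20 kcal/mol/rad², stiffening where barriers go unsampled. Launch scans from every rotamer, and extend them if they disagree.

4. Compare the calculations. If one rotamer creates a two-ion well, loading both ions should shift the torsional profile toward it.

5. Label each map with its rotamer, because the maps share no energy zero. For an equilibrium answer, bias the torsion as a third coordinate or calculate

   W(z) = −kT ln Σₛ pₛ exp{−[Wₛ(z) − Wₛ(z₀)]/kT}.

   Here kT is the thermal energy, pₛ is rotamer s's population at reference ion positions z₀, and Wₛ is its map with the restraint's within-basin bias removed. Both routes are standard, but I cannot vouch for them in this application. If you combine maps, check that another reference gives the same shape.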